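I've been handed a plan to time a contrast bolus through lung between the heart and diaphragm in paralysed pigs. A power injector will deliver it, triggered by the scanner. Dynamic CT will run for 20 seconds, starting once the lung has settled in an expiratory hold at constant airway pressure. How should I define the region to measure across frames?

Inconsistent injection timing would be the usual worry, but the triggered injector removes it.

I'm comparing successive frames, so I need to ask whether different tissue could take over the region. That requires both a gradient and movement along it. During ventilation, pig lung here can be about 3 HU/mm denser towards the hila, and inspiration carries it into the plane, masking some of the density fall. Results vary among labs, so a breathing protocol would need its own check.

But these pigs take no breaths during the scan, and the settled diaphragm draws nothing through the plane.

A fixed region will do. I'll outline lung on a pre-contrast frame, leaving out large vessels and bronchi, copy that outline to every frame, subtract the baseline and read off the time to peak.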